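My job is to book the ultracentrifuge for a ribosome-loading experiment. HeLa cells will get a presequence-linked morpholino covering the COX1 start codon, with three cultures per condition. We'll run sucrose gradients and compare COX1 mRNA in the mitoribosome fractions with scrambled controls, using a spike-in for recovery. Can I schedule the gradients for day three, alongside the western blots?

We'd be measuring one portion of an RNA pool long after disturbing it. That portion reflects both the share recruited and the size of the pool, and blocking translation might change either. If there is less COX1 message by day three, I'll blame its absence from ribosomes entirely on loading and overstate the defect.

In human cells such a morpholino can indeed cause an early, steep drop in COX1 mRNA without cleaving it. Whether lost translation explains this is unsettled, and drug results differ from lab to lab, so I'll measure it here.

I'll book a run about four hours after treatment, with sister cultures labeled under emetine to confirm the block. Before loading each gradient, I'll save some lysate, then divide the fold change in ribosome-bound COX1 by its fold change in that input. Only the westerns will wait until day three.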